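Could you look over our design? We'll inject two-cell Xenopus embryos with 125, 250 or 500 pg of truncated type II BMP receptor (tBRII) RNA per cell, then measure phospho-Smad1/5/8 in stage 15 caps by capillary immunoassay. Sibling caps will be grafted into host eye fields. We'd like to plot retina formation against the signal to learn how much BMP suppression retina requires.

Add phospho-Smad2 to every run, including tracer-only controls. tBRII also suppresses Activin/Nodal signaling, so your curve could reflect two changing pathways while displaying one. At your top dose, expect a larger loss of phospho-Smad2 than of phospho-Smad1/5/8. Labs see differing outcomes, so establish this in your own material. If the Smad2 peak is too weak, give every group 50 pg of Smad2 RNA.

Next, look for doses that lower phospho-Smad1/5/8 while leaving phospho-Smad2 intact, extending the series downward if needed. I can't promise you'll find any. If you don't, label the curve as dual inhibition or use 20 µM dorsomorphin, verifying its selectivity on the same instrument.

For efficient retina formation, include caps given 20 µM dorsomorphin plus 100 µM SB431542 from stage 9 to 15. Before exporting that recipe, test it with and without SB431542, because blocking both pathways represses eye-field genes in at least one adherent human embryonic stem cell line.

For this project, estimate a BMP-only requirement solely from conditions that preserve phospho-Smad2.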